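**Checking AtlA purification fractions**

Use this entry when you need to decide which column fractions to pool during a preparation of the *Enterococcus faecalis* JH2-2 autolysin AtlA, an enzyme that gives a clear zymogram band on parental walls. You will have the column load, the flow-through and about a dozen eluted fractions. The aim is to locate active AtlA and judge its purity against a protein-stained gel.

Substrate choice needs extra care when you are looking for undiscovered enzymes, since parental JH2-2 walls miss AtlE while autoclaved, poorly cross-linked cells reveal it. This job follows an enzyme already visible on parental walls, so the standard gel is appropriate.

1. Cast an SDS gel with parental walls from one batch, so that every fraction meets the same substrate.
2. Load equal volumes of the fractions and flow-through, so that the lanes can be compared.
3. Include the column load and a buffer blank. The first confirms that renaturation works, and the second exposes clearing unrelated to the sample.
4. Run and rinse the gel, then incubate it at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton to let AtlA refold.
5. Photograph all lanes together once the load gives a distinct band, because prolonged digestion can hide differences in strength.
6. Run a protein-stained gel alongside, because clearing does not measure purity.

Pool the cleanest fractions with strong AtlA bands, and keep parental walls for this assay.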